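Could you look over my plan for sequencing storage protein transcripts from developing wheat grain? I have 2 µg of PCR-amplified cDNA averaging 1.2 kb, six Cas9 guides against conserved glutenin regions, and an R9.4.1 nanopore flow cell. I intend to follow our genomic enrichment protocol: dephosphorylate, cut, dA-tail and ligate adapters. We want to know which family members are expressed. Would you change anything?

Yes, block the cDNA's 3′ ends before anything else. Picomoles of ends ≈ 3 × micrograms ÷ mean kilobases, so you have 5 pmol, 25 times what 30 kb DNA would give. Phosphatase leaves their hydroxyls intact. These apparently join one adapter strand, carrying adapters through cleanup that occupy pores without delivering inserts. Expect to lose over half your pores this way.

1. Incubate your 2 µg with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL transferase buffer for two hours at 37 °C. Inactivate for 20 minutes at 75 °C and bead-purify.
2. Apply heat-labile phosphatase (37 °C, 30 minutes) and inactivate (80 °C, five minutes).
3. Cut with 10 pmol Cas9-guide complex (37 °C, 15 minutes).
4. Remove Cas9, which shields one cut end, with thermolabile protease (56 °C, 10 minutes, then 70 °C, 15 minutes, adjusted for your enzyme). This roughly quadruples yield.
5. Add dA tails, ligate, and clean with 0.4× beads and Short Fragment Buffer.

The evidence is limited to abundant human repeats, so confirm that adapter occupancy is near zero during the first half hour.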